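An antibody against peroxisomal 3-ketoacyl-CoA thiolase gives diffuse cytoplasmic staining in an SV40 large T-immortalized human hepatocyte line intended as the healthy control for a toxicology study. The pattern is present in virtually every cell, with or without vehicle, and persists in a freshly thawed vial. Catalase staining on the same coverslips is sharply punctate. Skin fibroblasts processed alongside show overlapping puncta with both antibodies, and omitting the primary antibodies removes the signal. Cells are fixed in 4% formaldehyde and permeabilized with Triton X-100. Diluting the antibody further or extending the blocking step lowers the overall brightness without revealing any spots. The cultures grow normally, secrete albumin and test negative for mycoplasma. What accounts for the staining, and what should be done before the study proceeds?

The likeliest explanation is that the line has a selective defect in PTS2 protein import, most probably from loss of PEX7. Thiolase needs this receptor to enter peroxisomes, whereas catalase uses the PTS1 pathway. Punctate catalase shows that peroxisomes are present and accessible to antibody, and the fibroblasts show that the thiolase stain works. Hold off using the line as a healthy control.

Check whether it is the line called IHH, which lacks PEX7 and is markedly deficient in plasmalogens and phytanic acid α-oxidation. Assume an IHH stock is affected until it tests otherwise, though this doesn't extend to independently immortalized hepatocytes.

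The quickest test is a thiolase immunoblot beside the fibroblasts. Thiolase is cleaved after import, so normal cells show the mature form at about 41 kDa, while import-deficient cells retain the 44 kDa precursor. If thiolase is mature but scarce, the less likely explanation applies: low expression, with cross-reactivity supplying the diffuse signal. A second antibody should resolve that. If the blot is ambiguous, transfect fluorescent PTS2 and PTS1 reporters. Diffuse PTS2 with punctate PTS1 confirms the defect independently of antibodies.

If import is defective, sequence PEX7, blot for the protein and test whether wild-type PEX7 restores puncta. In IHH, expect exon 1 not to amplify, probably because of a deletion. Should rescue fail, examine the long isoform of PEX5, which PEX7 needs as a co-receptor. Measure plasmalogens against the fibroblasts and, if possible, phytanic acid oxidation, because AGPS and phytanoyl-CoA hydroxylase also depend on PTS2 import. Very long chain fatty acids are typically normal in PEX7 deficiency, so they cannot clear the line, and neither can normal growth or albumin secretion.

A confirmed defect means choosing another control, since altered ether lipid metabolism can change responses to oxidative and lipid stress. Primary human hepatocytes or differentiated HepaRG cells suit studies that depend on drug metabolism, while another immortalized line is cheaper for screening. Check thiolase processing in whichever you choose. HepG2 imports PTS2 proteins normally but can be very low in plasmalogens, so measure those against the fibroblasts before relying on it.

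Because a fresh vial looks the same, assume the whole bank is affected, tell the supplier and review any earlier data that relied on it.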